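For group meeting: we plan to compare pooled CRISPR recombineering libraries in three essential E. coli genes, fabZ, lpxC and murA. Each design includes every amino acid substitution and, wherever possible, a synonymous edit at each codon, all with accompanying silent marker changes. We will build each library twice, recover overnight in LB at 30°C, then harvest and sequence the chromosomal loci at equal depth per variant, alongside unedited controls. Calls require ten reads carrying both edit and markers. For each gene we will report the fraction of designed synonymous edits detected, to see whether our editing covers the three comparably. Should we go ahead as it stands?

Our main question is what happens to these libraries between editing and harvest. All three genes are essential, so cells with damaging substitutions will stall or die overnight, and the losses may differ between genes. That would spoil a coverage comparison based on all variants. We are counting synonymous edits, though, which leave the protein intact and should mostly grow along with the rest of the viable population. Loss of damaging variants may raise their share of reads somewhat, but it won't remove them.

Could the silent changes themselves be selected against? A few might disturb translation initiation, RNA structure or signals for neighbouring genes, since fabZ and lpxC sit within busy operons, and the balance between their activities matters. However, we would expect this at scattered positions, and an edit would need a substantial growth cost to vanish in one recovery. That is unlikely to shift a whole gene's detected fraction much.

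Unedited cells that escape cutting will also grow overnight, and they could take up more reads in one library than another. So could poor editing with particular guides. But either would be a real shortfall in usable coverage, which is exactly what we want this number to reveal. Equal depth per variant allows for the different gene lengths, and the two independent builds will show whether a gap is reproducible or just a bottleneck in one transformation.

Finally, we could be counting things that aren't edits. Leftover donor carries the same changes, but we are sequencing the chromosomal loci. Sequencing errors can mimic a single synonymous change, but they will rarely produce both edit and markers in ten reads, and the unedited controls measure that background. Codons with no synonymous option never enter our denominator.

We should go ahead as planned. We can be fairly confident that the synonymous fraction will give a fair comparison of editing coverage across the three genes, and none of these possibilities warrants extra work.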